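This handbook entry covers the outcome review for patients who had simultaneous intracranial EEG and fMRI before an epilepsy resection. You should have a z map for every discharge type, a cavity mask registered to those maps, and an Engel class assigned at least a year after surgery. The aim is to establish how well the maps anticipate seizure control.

The usual analysis predicts failure whenever the strongest peak survives surgery. That overcalls failure, because patients often do well if a weaker cluster was removed. At 3 T, contacts attenuate signal within about 1.75 cm, which may fragment or demote the activation that matters.

1. Threshold positive responses at z > 3.1 and cluster P < 0.01, so that all maps share one definition of significance.
2. Find z1 and z2, the peaks of the two strongest clusters. Medium confidence means 0.0813·z1 + 0.6135·(z1 − z2) > 1, and high means 0.025·z1 + 0.080·(z1 − z2) > 0.302. Require at least medium, since unscreened maps and hand-picked clusters are unreliable guides. Expect to lose about half.
3. Assign four categories, because spared peaks differ in meaning. A resected peak is fully concordant. A peak outside but within 2 cm, with its cluster overlapping the cavity, is partially concordant. An untouched main cluster with another significant cluster resected is partially discordant. A map with no significant cluster resected is fully discordant.
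4. Apply Fisher's exact test to the two full categories alone, against Engel I–II versus III–IV. List the partial categories, roughly two fifths of retained maps, separately. This step matters most, because pooling can make over a third of failure predictions wrong. Reserve it for a sensitivity analysis.
5. Report full discordance as suggesting poor outcome and both partial categories as indeterminate, however distant the peak. Promise nothing for full concordance, where success is about even odds.
6. Vary the threshold, since cluster extent depends on it, and see whether resected secondary clusters adjoin contacts.
7. Read all of a patient's confident maps, because a second focus may remain.

The evidence is sparse and other laboratories report mixed results, so verify the pattern against our own follow-up.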